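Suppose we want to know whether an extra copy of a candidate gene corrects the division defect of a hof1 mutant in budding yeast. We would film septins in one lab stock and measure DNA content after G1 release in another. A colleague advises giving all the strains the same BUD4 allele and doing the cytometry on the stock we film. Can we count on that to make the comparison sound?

You can count on it to remove BUD4 as a difference between your assays, and it costs little.

The reasoning starts with what each instrument records. A movie shows events at the bud neck. A cytometer measures DNA per particle, so a 1C peak returns only when mother and daughter part. Joining the two records into one sequence assumes that the filmed cells would separate as the measured cells do.

That assumption fails in W303 overexpressing DMA2. There, TEM1-Q79L restores septin clearance and growth with truncated or repaired BUD4, but fully restores division by cytometry only with the truncation. No such dependence is established for your hof1 suppressor, so matching is simply a precaution, and you need no second allele series.

Confirm the allele in your imaging stock, and choose wild-type and hof1-only controls that share it. Release all three from G1 and follow their DNA content. If 1C returns normally with your candidate but not in the mutant alone, report rescue in that background. If it stays absent in both, digest the cell walls to see whether the cells are merely attached.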